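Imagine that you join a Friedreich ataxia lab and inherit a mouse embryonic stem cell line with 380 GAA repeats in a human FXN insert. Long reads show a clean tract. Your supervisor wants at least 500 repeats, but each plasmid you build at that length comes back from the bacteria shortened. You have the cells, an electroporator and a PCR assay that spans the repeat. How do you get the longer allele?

You grow it in place. Electroporate wild-type Cas9 protein with one guide cutting about 15 bp outside the tract. You may prefer a gentler nickase, but although nicks expand C9orf72, they may do nothing here. After a double-strand break, most FXN tracts stay unchanged, and roughly 3% gain one or two hundred repeats. So screen 200–300 colonies by PCR, then sequence the larger alleles and their flanks. That rate is uncertain and labs report mixed results, so check your first plate against untreated subclones.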